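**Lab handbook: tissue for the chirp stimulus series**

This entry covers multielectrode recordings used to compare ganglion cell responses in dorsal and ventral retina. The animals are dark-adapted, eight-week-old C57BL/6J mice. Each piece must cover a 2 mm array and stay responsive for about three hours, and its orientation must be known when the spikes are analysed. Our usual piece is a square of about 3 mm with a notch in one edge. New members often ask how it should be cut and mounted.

Use the usual notched square. Corners are a concern in living chick retina, and plausibly in other birds, where they tend to start spreading depression, a travelling depolarisation that can suppress responses throughout the piece. That tissue is cut to a rounded outline from an area that has never folded, even at the expense of size. Our tissue comes from mice, whose retina does not normally need this precaution.

1. Mark the dorsal side of the eye before removing it, because orientation is difficult to recover afterwards.
2. Dissect under infrared light in oxygenated Ames' medium. This preserves dark adaptation and keeps the tissue supplied with oxygen and glucose.
3. Remove the cornea and lens, and carry the dorsal mark into the eyecup with a small cut, so that it remains visible on the isolated retina.
4. Ease the retina away from the pigment epithelium and clear the vitreous. Leftover vitreous holds the ganglion cells away from the electrodes and weakens the signals.
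5. Cut a square of about 3 mm from the dorsal or ventral half. Straight cuts are quick and reproducible, and this size covers the array with a margin.
6. Notch the edge nearest the optic disc, off-centre, and log its position. The asymmetry reveals whether the piece has rotated or turned over.
7. If the tissue cups, add a short relief slit outside the recording area, since a flat piece makes better contact.
8. Transfer it with a wide-bore pipette and lay it ganglion-cell-side down, touching only the margin to spare the cells you will record. Secure it gently with the holder.
9. Perfuse with warm, oxygenated medium, and allow about 30 minutes for contact and firing to settle.
10. Present repeated flashes before and after the chirps, so that general rundown is not mistaken for a regional difference.

If responses are weak, check oxygenation, flow, temperature, stray light and residual vitreous. There is no need to give up coverage or the notch in order to round the piece.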